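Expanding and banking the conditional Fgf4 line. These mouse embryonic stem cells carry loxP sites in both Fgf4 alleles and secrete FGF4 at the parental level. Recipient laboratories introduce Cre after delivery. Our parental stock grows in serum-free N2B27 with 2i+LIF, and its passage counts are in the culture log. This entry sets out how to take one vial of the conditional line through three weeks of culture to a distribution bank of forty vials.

1. Use the parent's serum-free medium, with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Cells lacking Fgf4 can slow severely over long periods in this medium, which is why null stocks receive 10% fetal bovine serum until at least a day before use. This line still makes FGF4 normally, so standard care applies.

2. Start on the parental passage schedule, because it is the best available guide for a line with working alleles.

3. Count at every split and divide the harvest by the number plated to get the fold increase, F. Dilute by no more than this factor so that plating density holds steady.

4. Work backward from the bank size. Forty vials of one million cells require at least 40 million/F^k cells, k passages before freezing. Plate extra to cover testing.

5. Freeze healthy, subconfluent cultures, since they recover best.

6. Thaw one vial and check viability, genotype and mycoplasma status before shipping, because every recipient depends on this batch.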